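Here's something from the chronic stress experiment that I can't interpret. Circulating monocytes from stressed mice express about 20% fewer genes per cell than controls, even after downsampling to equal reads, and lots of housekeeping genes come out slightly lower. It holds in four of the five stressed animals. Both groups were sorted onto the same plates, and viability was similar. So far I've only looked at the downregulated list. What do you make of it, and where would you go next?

My best bet is that a few transcripts have risen enough to crowd out the rest. At equal depth, that leaves fewer reads for everything else, so fewer genes are detected and housekeeping genes all dip together. Downsampling doesn't correct this.

Open the upregulated list, rank it by absolute gain in read share, and plot the fraction of reads taken by each cell's top 20 genes. Include any mitochondrial or globin genes you filtered out. Then remove the dominant genes from both groups, downsample again and recount. If the gap closes, crowding explains it.

The genes involved should help separate three possibilities:

- The monocytes have changed state or subset. Chronic stress can mobilise immature Ly6C-high cells, so look for S100a8, S100a9, Lyz2 and Chil3. Compare within subsets to distinguish a change in proportions from a change within cells.
- Other material has entered the gate. Stress also raises neutrophils, which yield few genes and plenty of S100a8. Check Ly6g, Csf3r, Cxcr2 and any indexed side scatter, plus globin for red cells and Ppbp for platelets. Reanalyse without suspect wells, and add Ly6G, Ter119 and CD41 to your next panel. Red cells or reticulocytes may accompany many sorted cells despite lysis and singlet gating, so compare per-well globin scores by mouse and group. If globin is common, keep clear monocytes in the final analysis and include the score as a covariate.
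- The cells contain less RNA. This becomes likelier if the gap survives both checks. If you included spike-ins, their read share should be higher in stressed cells. Otherwise, measure RNA from equal numbers of sorted monocytes.

Plot genes per cell for each mouse too, since a separate low group suggests a different population, whereas a shift in the whole distribution suggests a general change. Keep the fifth animal in, and see whether its corticosterone, weight or behaviour suggests a weaker stress response.

Before interpreting the downregulated list, rerun the comparison as one pseudobulk per mouse with TMM normalisation in edgeR, which resists distortion by a few abundant genes. I'd expect many of those small decreases to disappear.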